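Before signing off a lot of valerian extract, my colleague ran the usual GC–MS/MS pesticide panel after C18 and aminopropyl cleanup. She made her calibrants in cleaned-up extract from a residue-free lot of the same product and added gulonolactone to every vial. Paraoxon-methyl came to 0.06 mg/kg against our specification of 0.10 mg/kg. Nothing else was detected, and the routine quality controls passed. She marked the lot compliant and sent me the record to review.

Her conclusion stands. A paraoxon-methyl result at 60% of the limit would worry me if it came from solvent standards. In herbal extracts, this compound and fenchlorphos oxon can read about half their true level against such standards, even with gulonolactone throughout, possibly because the protectant interacts with the matrix. Her calibrants, however, contain the same valerian matrix and protectant as the sample, so any suppression affects both and is already compensated. Doubling the result would count the loss twice. Report 0.06 mg/kg and sign off the lot.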